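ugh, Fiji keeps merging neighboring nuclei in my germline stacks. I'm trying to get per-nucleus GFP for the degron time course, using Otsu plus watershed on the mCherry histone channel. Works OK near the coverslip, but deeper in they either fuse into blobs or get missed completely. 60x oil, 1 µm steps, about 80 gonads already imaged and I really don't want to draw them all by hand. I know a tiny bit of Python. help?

Try Cellpose, which has a GUI and handles touching nuclei well. Your signal probably fades with depth, so a single Otsu threshold can't work throughout.

With 1 µm steps, segment mCherry in 2D and link slices, starting with stitch_threshold=0.3. Test on three gonads. If it struggles, correct five to ten slices, including deep ones, and fine-tune before batching all 80. Then use scikit-image's regionprops_table to get mean GFP per nucleus from the raw images, and subtract background.

To stay in Fiji, try StarDist with TrackMate linking the slices.

GFP fades with depth too, so compare nuclei at similar depths across time points. If you can't separate the deepest ones by eye, just analyze the layer nearest the coverslip in every gonad. That's usually plenty for a depletion curve.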